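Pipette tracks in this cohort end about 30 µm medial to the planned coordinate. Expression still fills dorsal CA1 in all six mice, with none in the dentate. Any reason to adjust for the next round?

No, I'd keep the same coordinates. An offset of 30 µm is within normal stereotaxic error and about as small as you can reliably measure in sections, given shrinkage and cutting angle. It is also tiny compared with the spread of the injection. Filling dorsal CA1 while sparing the dentate in six of six mice is the result you want.

Keep the depth, volume, rate and titer the same too, and carry on leveling the skull and zeroing as you have been. I'd only revisit the coordinate if expression began to miss part of CA1 or spill into neighboring regions. If you change virus lot or serotype, or the age of the mice, check one or two animals before injecting the whole cohort.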